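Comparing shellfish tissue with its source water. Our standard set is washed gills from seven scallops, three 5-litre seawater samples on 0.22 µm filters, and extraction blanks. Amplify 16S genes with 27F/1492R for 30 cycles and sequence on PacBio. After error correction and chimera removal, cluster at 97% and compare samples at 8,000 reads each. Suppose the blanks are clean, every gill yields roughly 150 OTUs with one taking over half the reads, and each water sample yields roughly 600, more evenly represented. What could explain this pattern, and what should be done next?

I first wonder whether 8,000 reads could manufacture this difference. That depth will miss rare taxa, especially in seawater, and the dominant gill OTU leaves fewer than 4,000 reads for everything else. So could the gills be equally rich, with their minor members crowded out? If I halved the seawater reads, I would still expect to keep at least 300 of the 600 OTUs, and probably more, which is well above 150. The dominant OTU would need to take roughly 90% or more of the reads for crowding to be a convincing explanation. Depth affects the exact ratio, but is unlikely to reverse it, and cannot explain the dominance itself.

Next I ask whether that OTU is really a gill bacterium. Clean blanks argue against reagent contamination, although they would not reveal algal chloroplast or host-derived sequences. Classifying the near-full-length reads will settle that easily. Thirty PCR cycles can also skew proportions, but both sample types receive the same treatment, and amplification bias is unlikely to produce such a strong contrast in all seven animals.

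My reading is that the gill is a selective habitat, with a less diverse and much less even community than the surrounding water. Mucus, immune defences and host nutrients could all favour a few residents. If the same OTU dominates every scallop and is scarce in the water, it is a good candidate for a specific symbiont, although these data cannot distinguish a beneficial partner from a commensal or parasite.

Next I would place that OTU phylogenetically, examine its exact sequence variants, and plot rarefaction curves with and without it. I would then use specific FISH probes to see whether it lives on or inside gill cells, and qPCR to measure its load across tissues and water. Sampling other sites and seasons would test the association's stability, and metagenomics would suggest what it does.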